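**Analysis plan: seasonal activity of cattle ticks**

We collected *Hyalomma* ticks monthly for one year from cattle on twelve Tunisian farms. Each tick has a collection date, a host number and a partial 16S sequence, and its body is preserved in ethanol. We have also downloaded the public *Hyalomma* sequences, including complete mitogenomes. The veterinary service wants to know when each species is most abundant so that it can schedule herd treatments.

Verify that each reference's amplicon region groups with independently identified members of its species before using it to name any tick. Simply taking best hits could let one wrongly named record transfer a whole seasonal peak to another species. Tightening the identity threshold would not help, since that record may match perfectly.

1. We will list the species plausible on Tunisian cattle, with synonyms, and tabulate their 16S and COI coverage. Where a species has no correctly named record, a wrong hit can appear uncontested.
2. We will obtain several independent sequences per species, favouring morphologically identified vouchers and sequencing our own to fill gaps.
3. For each marker, we will align references and queries over the amplified region only and infer a maximum-likelihood tree with bootstrap support. Mitogenomes will receive the same scrutiny as short records.
4. References grouping with another species, or far outside their own, will be suspended pending verification. We will calculate distance as differing sites divided by compared sites, and place cutoffs in the gap between within-species and between-species distances among verified records.
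5. Each query will be compared with all other records carrying its best hit's name. One perfect match among otherwise distant records will put that reference under suspicion.
6. We will confirm assignments by morphology and COI, which draws on different reference records. Conflicts will prompt checks of both the reference and possible contamination. Unresolved ticks will keep provisional names, and their vouchers will be retained.
7. We will test the database on known specimens withheld from it, then calculate monthly ticks per examined animal for each species, showing provisional groups separately.

The frequency of reference errors is unknown, so we will report whether exclusions shift any peak. Divergent records may be real lineages, and suspected hybrids or shared mitochondria will require nuclear markers.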